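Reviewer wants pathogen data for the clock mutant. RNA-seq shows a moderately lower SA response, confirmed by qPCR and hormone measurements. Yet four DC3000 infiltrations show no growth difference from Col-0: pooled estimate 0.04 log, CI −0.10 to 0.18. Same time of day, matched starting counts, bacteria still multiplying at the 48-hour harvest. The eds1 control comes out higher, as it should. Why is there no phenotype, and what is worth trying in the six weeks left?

DC3000 may be masking the defect. Its coronatine suppresses SA defences inside the leaf, probably narrowing the gap between genotypes even after infiltration. This masking doesn't hold everywhere, so check it with a coronatine-deficient (cor−) strain. The SA defect may also simply be too small to matter.

Your negative is a good one for DC3000: eds1 worked, growth hadn't plateaued, and the interval excludes an increase beyond about 1.5-fold. But eds1 is severe enough to show despite masking. I wouldn't run a fifth identical experiment.

Sow staggered batches and request the strain today, since you probably have time for only two or three runs. I'd prioritise infiltrating cor− alongside its parent at OD600 0.0002, with eight plants per group, matched leaf ages and eds1 as the control. Count at 0 and 48 hours, and test the genotype by strain interaction. Extra growth in your mutant with cor− alone points to a resistance defect that DC3000 hides.

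Two other explanations deserve testing. Infiltration bypasses stomatal defence, which the clock regulates, and your single inoculation time may miss a phase-dependent difference. With spare plants, spray DC3000 (OD600 0.1, 0.02% Silwet L-77) at dawn and dusk, with parallel infiltrations and counts at matched intervals. A difference only after spraying points to entry, while a genotype by time interaction points to gating. Choose times when your SA difference is greatest, if you know them.

If these are also negative, report them all with intervals, and say that the mutant has a reduced SA response without detectably altered bacterial growth under these conditions. You already have pathogen data for the reviewer, but they show equal DC3000 growth, which alone doesn't establish equal basal resistance.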